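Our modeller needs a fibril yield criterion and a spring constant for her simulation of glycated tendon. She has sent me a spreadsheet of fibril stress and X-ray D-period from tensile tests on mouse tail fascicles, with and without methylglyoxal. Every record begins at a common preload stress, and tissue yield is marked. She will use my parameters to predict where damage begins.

Her criterion depends on where these fibrils started, so I'll compare starting periods, D₀, first. Methylglyoxal can remove 1–2 nm, approaching a native fibril's entire extension to yield. Applying the resulting larger yield strain to native geometry would let her fibrils reach periods the real ones never did.

If D₀ differs, I'll supply each group's D₀, absolute D at yield, and stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Percentage strain will be a secondary column, clearly tied to its own baseline.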